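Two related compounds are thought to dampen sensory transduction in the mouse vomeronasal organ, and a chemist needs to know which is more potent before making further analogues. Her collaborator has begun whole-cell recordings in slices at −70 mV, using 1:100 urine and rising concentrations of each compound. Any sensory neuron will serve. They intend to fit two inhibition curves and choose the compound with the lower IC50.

Each curve point is b = 1 − I(drug)/I(control). Noise σ on both peaks gives b an error near √2 × σ/I(control) when block is small. With σ around 0.6 pA, urine's roughly 3 pA gives about 0.3, which obscures the ranking. At 500 pA, this term becomes negligible.

Therefore, screen apical neurons for the uncommon responders to 10 nM 17β-estradiol 3,17-disulfate (E1050), planning around 500 pA. Verify that thinly documented amplitude in your own mice. Average repeated pulses, normalize within cells, fit b = cʰ/(cʰ + IC50ʰ) against concentration c with slope h, and compare the apparent IC50 values.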